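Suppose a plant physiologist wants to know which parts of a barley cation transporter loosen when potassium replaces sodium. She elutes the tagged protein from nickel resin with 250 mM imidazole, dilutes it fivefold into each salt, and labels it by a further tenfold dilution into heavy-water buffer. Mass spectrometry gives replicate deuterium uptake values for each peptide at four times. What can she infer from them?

The usual approach subtracts sodium uptake from potassium uptake and assumes that shared ingredients cancel. Its flaw is that equal concentrations need not produce equal responses.

Uptake depends on how often backbone amides become open to exchange, and an additive can alter this differently in each protein state. For one peptide and time, let U be uptake without imidazole and a be the change imidazole causes. The measured values are:

D(K+) = U(K+) + a(K+)

D(Na+) = U(Na+) + a(Na+)

Subtracting gives:

ΔD = [U(K+) − U(Na+)] + [a(K+) − a(Na+)]

The first bracket is what she wants. The second is a bias that replication cannot shrink. In the human serotonin transporter, for example, a can be positive in potassium and near zero in sodium for TM10 and the TM12/C-terminal region. That knowledge covers one protein in detergent and sets no safe concentration, so she must check barley directly. Four unknowns require four conditions.

1. Divide the eluate concentration by the cumulative dilution. Imidazole is 50 mM during equilibration and 5 mM during labeling. Calculate sodium carryover likewise.
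2. Transfer the protein into each target buffer by dialysis or size exclusion, keeping detergent and lipids fixed. Confirm that it still binds ligand.
3. Label each preparation both as it is and with imidazole added back at those concentrations, matching pH.
4. Compute ΔD for each pair at every peptide and time. The bias equals ΔD with imidazole minus ΔD without it.
5. Variances of independent means add, so the bias has standard error √Σ(s²/n) over all four conditions, where s is the standard deviation of n replicates.
6. Compare differences with replicate error, preferably across consecutive times. Two-state thresholds of about 0.3–0.5 deuterons are only a rough guide to sensitivity.

She can assign to the ion swap only what persists without imidazole. Until then, she should report the change and residual concentration, leaving the cause open.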